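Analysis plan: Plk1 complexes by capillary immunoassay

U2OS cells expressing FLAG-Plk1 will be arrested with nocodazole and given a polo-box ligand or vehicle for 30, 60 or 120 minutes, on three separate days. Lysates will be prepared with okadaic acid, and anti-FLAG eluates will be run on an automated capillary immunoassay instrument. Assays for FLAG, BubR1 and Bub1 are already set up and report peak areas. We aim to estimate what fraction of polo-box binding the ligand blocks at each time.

**Primary endpoint.** We will measure phosphorylated PBIP1/CENP-U, whose docking site Plk1 creates itself. BubR1 and Bub1 will be descriptive only. They are primed by Cdk1 and can lose a third to over half of their recovery without competition, probably because inhibiting Plk1 lowers Cdk1 activity. Nocodazole and okadaic acid do not guarantee protection, and the loss occurs before the sample reaches any detector.

**Control line.** Every condition will be repeated with a ligand-resistant bait. We will mutate a ligand-contacting residue, using F559D only if the ligand occupies the W410/F559 pocket, and confirm in vitro that the mutant binds phosphopeptide and resists inhibition. A binding-dead mutant would have no signal to lose.

**Analysis.**

1. Confirm that the antibody detects phosphorylated PBIP1 and that the capillaries resolve it. Otherwise, use a gel that does.
2. For each eluate, calculate R = background-subtracted phospho-PBIP1 area / bait area.
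3. Within each day, time and line, calculate F = R(ligand) / R(vehicle). Report 1 − F as apparent inhibition.
4. Quantify shifted and underphosphorylated PBIP1 separately in the inputs. If the shifted form falls, use an earlier time or a lower dose, even if total protein is constant. Resistant bait can sustain its own priming, so it cannot replace this check.
5. Compare the lines. Direct blockade predicts a falling F with wild-type bait and an F near 1 with resistant bait. Any loss from fully resistant bait will be classed as indirect or off-target.
6. Report 1 − F(wild type) / F(resistant) as an exploratory estimate of direct inhibition. This correction is untested and assumes equal, multiplicative indirect effects in both lines.

**Scope.** Conclusions will cover only phosphorylation-dependent binding. Supporting evidence is limited and laboratories differ, so we will check for indirect loss in our own cells by calculating F for BubR1 and Bub1 on resistant bait.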